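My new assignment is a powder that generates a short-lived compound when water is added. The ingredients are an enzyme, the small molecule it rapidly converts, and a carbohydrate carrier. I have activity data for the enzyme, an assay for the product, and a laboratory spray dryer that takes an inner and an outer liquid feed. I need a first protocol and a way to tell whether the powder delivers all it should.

The decision that counts most is which liquid goes where. I will start with substrate inside and enzyme outside. Sheltering the enzyme in the core sounds prudent, but mild drying in a suitable carrier may cost little activity, while reaction within the droplet wastes substrate for good. With alliinase and alliin, a core of enzyme forfeits a fifth or more of the yield.

The likely reason lies in the Péclet number, Pe = κ/(8D), where κ is the shrinkage rate of squared droplet diameter and D is the diffusion coefficient. The enzyme has high Pe and gathers at the surface, which sets first. The substrate has low Pe and diffuses into the core, where any enzyme would remain wet and active.

1. I will put 3% maltodextrin in each feed and pump each at 2.5 mL/min, with the inlet at 120 °C and the outlet no higher than 50 °C.
2. Borrowing the alliin recipe, I will load substrate at 1–4% of carrier mass and enzyme at about a tenth of substrate mass, adjusted for activity.
3. I will dissolve the powder, wait an hour, and measure product. My benchmarks are the stoichiometric maximum and a blend of separately dried ingredients at equal loadings. A good powder matches the blend.
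4. If it falls short, I will add fresh enzyme to the solution. A rise means active enzyme was limiting. No rise means substrate was already lost, so I will check the connections and moisture exposure.
5. I will store everything sealed and dry, since humidity also starts the reaction.

Support for this arrangement is narrow, and the mechanism has not been seen directly, so I will also run the feeds swapped. The advantage could vanish with similarly sized reactants, a slow reaction, or an enzyme easily damaged at the surface.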